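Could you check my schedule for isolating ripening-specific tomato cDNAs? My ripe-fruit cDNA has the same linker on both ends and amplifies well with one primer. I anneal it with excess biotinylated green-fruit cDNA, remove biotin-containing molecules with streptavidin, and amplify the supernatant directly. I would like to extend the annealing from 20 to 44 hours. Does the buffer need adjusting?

Keep your buffer and go ahead. Long annealing threatens a library when leftover strands from two differently tagged pools must pair in a second hybridization to become amplifiable. That pairing can stall unless it is driven harder, for instance by taking PEG from 5% to 15%.

Your strands already carry both priming sites and go straight into PCR, so there is no second pairing to restart. Incubate for 44 hours with protection against evaporation, capture the driver and amplify normally. Then compare a ripening marker and a shared transcript with your input.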